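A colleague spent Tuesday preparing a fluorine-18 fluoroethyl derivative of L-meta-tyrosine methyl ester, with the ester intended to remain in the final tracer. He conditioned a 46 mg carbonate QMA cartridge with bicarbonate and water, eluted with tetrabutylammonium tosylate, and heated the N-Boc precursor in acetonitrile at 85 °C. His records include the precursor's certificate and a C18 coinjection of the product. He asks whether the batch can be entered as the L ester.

The records do not support that assignment, and the batch is probably close to racemic. A Boc methyl ester readily loses its alpha proton during heated labeling, and C18 cannot distinguish the resulting enantiomers. Tosylate gives little advantage over hydroxide and still carries base off the resin. His bicarbonate step makes the aqueous eluate more basic, so he should use just 2 mL of water, without expecting that to rescue the configuration.

He should resolve a racemic standard by chiral HPLC, then calculate enantiomeric excess as 100 × (S − R)/(S + R) for precursor and product. If the esters coelute, he can hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and analyze on a teicoplanin column, treating a standard of known excess identically.

The most useful change is a new precursor. An N-trityl tert-butyl ester appears to preserve configuration almost completely, but he would need to deprotect it and form the methyl ester after labeling. An N-trityl methyl ester is another option. Neither route to his tracer is established, so either needs chiral validation.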